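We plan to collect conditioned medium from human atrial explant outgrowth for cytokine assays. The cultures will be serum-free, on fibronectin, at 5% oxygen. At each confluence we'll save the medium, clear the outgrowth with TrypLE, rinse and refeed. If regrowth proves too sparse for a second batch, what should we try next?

Look at the step that resets the culture. Removal treatments rarely stop at their target, and what they take can seem naturally lacking. Rice leaves cleared for microscopy can lose fluorescence along with their opacity, possibly because fixation was incomplete.

Your unintended casualty would be the adhesive layer, leaving you short of secreting cells and tempted to discard healthy explants.

Without serum, even a quick TrypLE treatment can leave emerging cells unable to attach, probably because it takes the fibronectin off. The evidence is modest, so look for bare plastic and aggregates around the fragments. Try 10 µg/mL fibronectin in saline for 30 minutes, then refeed. If adhesion was the problem, cells should spread again. Better still, recoat after every clearing from the start.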